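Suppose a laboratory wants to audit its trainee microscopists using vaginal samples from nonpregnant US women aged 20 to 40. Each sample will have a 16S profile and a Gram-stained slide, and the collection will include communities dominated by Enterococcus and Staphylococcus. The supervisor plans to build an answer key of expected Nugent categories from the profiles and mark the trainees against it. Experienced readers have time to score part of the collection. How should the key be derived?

A Nugent score arises when a reader examines a stained slide and adds three terms: 0–4 for scarcity of Lactobacillus-type rods, 0–4 for Gardnerella and Bacteroides types, and 0–2 for curved rods. Gram-positive cocci contribute nothing. The profile comes from a separate measurement on extracted DNA.

Substituting an Enterococcus- or Staphylococcus-dominated profile into that sum gives 4 + 0 + 0 = 4, an intermediate result. Yet in women like these, such samples often score 0–3. A calculated key would therefore fail trainees who read correctly. Nor can the argument run backwards, since a low score occurs both with and without Lactobacillus dominance.

It follows that the link must be estimated from paired observations.

First, isolate the samples in which it is unreliable. These have little Lactobacillus, Gardnerella or BVAB1 and form community state type IV-C. Elsewhere, Lactobacillus dominance typically gives low scores, and abundant Gardnerella or BVAB1 gives higher ones.

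Second, because IV-C as a whole scores unevenly, divide it. The VALENCIA classifier is one option, giving C0 (no dominant taxon), C1 (Streptococcus), C2 (Enterococcus), C3 (Bifidobacterium) and C4 (Staphylococcus).

Third, have the experienced readers score one slide per woman without seeing the profiles, so that neither repeat visitors nor expectations skew the tally.

Fourth, for each subtype s and category k (0–3, 4–6 or 7–10), calculate:

p(k given s) = slides of subtype s in category k / all scored slides of subtype s.

These fractions are a reasonable first attempt at prediction, and a fresh batch of blind readings will show whether they hold. Where a subtype has only a few pairs, make no prediction.

Finally, a spread of probabilities cannot supply the single right answer for one slide. Send the C2 and C4 slides to the experienced readers first, and mark the trainees on those slides against their readings.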